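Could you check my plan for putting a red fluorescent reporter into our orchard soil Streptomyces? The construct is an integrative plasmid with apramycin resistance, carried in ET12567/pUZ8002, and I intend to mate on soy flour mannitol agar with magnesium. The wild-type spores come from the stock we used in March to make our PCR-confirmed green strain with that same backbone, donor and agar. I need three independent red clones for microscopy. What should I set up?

Repeat your March mating on soy flour mannitol agar with 10 mM MgCl₂ and ET12567/pUZ8002. When an isolate has never been conjugated, that agar can support growth yet yield no exconjugants, which justifies adding casein starch agar and a second donor. Your green strain shows that this recipient, backbone, donor and medium already work together, so those comparisons are unnecessary. Overlay as before, include a plasmid-free donor control, and pick clones from separate plates. Confirm both junctions and loss of the empty attachment site, then check red fluorescence against the wild type.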